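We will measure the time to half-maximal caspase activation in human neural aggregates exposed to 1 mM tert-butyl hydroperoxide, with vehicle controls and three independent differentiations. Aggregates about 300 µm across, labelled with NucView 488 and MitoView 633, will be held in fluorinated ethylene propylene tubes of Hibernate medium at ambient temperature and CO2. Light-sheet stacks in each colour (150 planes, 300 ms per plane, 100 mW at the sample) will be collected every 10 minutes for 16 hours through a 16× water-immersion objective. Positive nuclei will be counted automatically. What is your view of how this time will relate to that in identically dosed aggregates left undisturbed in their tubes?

I'll follow the signal from its source. Peroxide enters the cells, damages mitochondria and activates caspases, which cleave NucView so that it stains nuclei. Ambient temperature and peroxide consumption affect that sequence in both sets of tubes, so the main difference is the light.

Each stack takes 45 seconds at 100 mW, delivering 4.5 J. If that power applies to both colours, I get 9 J per time point and about 860 J over 16 hours. Spread over a swept area of roughly 1 mm by 0.3 mm, that is around 1.5 kJ/cm² per stack. Gentle live light-sheet imaging typically uses about a milliwatt or less and tens of milliseconds per plane, so this is roughly a thousand times more. Even a tenfold error in my estimate would leave a serious dose.

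Blue light excites cellular flavins, and red light excites a dye concentrated in mitochondria. Both can generate reactive oxygen, feeding the very pathway I want to time. Vehicle controls would reveal killing by light alone, but I couldn't subtract it, because light and peroxide drain the same antioxidant reserves.

Further along, cleaved dye can bleach, and badly damaged cells can become necrotic without activating caspases. Both remove nuclei from the count, and a lower, earlier peak would tend to bring the apparent half-maximum forward too.

I therefore expect the imaged aggregates to reach half-maximum earlier than undisturbed ones, probably substantially, with damage in the imaged vehicle controls as well. The size of the shift needs measuring. I would cut the power to about 1 mW or less, use 10–30 ms exposures and take fewer planes. I would then check the timing against identically labelled and dosed tubes kept dark and each imaged only once, at staggered times.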